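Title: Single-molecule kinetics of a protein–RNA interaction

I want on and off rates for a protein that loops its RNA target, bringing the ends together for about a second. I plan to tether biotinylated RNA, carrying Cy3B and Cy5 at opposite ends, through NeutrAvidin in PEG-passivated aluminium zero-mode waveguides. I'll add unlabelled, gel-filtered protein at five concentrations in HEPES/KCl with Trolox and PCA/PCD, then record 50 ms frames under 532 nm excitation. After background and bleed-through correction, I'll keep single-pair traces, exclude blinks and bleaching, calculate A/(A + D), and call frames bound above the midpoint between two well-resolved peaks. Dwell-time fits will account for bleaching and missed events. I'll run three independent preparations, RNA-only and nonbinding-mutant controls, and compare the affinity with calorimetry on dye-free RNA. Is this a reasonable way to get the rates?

Suppose we sit with one RNA at the bottom of a waveguide. It tumbles on its tether, a protein arrives, and its ends stay together for about twenty frames before separating. That is comfortably resolvable, and the fits allow for the brief events we miss. Protein diffuses through such a small well far faster than one frame, so local depletion or prolonged trapping is unlikely.

The dyes also feel the nearby aluminium, which can alter their brightness and transfer efficiency depending on position. That would matter if we converted A/(A + D) into distances. Here we only need to tell two states apart, and with well-resolved peaks, modest shifts should barely change when a trace crosses the midpoint.

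While illuminated, Cy5 could go dark and mimic release. Trolox and oxygen scavenging suppress blinking and bleaching, and the analysis handles what remains. PCA/PCD also causes little acidification in buffered solution, so the complex should experience steady conditions. Nuclease contamination is conceivable, but cleavage would separate the dyes and remove molecules from the analysis rather than create repeated switching, and the RNA-only control would reveal losses caused by the imaging mix.

Could the RNA close by itself, or stay open with protein already attached? The RNA-only and mutant controls address the first possibility. The titration tests the second, because if looping tracks binding, the closing rate should rise linearly with concentration while the opening rate stays constant. A slow, separate looping step would produce curvature, and repeated looping during one visit would add a concentration-independent population of open dwells. Finally, the tether, surface or dyes might disturb binding, but agreement between the ratio of off to on rates and the calorimetric dissociation constant would make a large disturbance unlikely.

I am fairly confident that this will give you sound rates, because the plausible risks are either small or already tested by the design. Go ahead as planned.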